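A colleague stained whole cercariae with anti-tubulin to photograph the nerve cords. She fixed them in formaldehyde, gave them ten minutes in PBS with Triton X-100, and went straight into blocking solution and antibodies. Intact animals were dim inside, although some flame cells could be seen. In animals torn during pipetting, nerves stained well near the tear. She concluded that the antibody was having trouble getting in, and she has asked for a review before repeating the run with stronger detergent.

Her reading is sound. Faint cercarial nerves can reflect epitope loss when the animals have been through Proteinase K, which often erases neural tubulin staining while sparing flame cells. Her preparation involved no enzyme, however, and the labeling beside the tears shows that the epitope is present wherever antibody can reach it. She should improve permeabilization as planned. Twenty minutes in 1% SDS in PBS at room temperature, rinsed out before blocking, is a reasonable choice. She can then check that the cords are continuous in intact animals.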